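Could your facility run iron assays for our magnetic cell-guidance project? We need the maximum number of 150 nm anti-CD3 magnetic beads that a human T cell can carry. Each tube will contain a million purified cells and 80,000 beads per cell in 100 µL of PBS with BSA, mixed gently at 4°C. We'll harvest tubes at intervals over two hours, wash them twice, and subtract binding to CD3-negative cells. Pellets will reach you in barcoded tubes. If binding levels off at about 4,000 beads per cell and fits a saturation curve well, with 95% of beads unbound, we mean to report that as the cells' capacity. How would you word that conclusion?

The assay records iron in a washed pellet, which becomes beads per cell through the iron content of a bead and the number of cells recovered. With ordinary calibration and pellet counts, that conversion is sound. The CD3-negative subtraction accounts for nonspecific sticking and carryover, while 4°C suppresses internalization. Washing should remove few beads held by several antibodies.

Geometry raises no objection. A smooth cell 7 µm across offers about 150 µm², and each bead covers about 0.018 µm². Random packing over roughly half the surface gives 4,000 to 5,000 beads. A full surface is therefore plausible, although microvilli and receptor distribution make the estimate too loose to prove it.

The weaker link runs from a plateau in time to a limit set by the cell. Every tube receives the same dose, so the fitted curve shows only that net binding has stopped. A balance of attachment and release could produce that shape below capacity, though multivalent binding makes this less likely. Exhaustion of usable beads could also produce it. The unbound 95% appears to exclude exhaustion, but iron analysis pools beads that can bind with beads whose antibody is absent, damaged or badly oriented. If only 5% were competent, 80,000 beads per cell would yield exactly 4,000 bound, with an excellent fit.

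Your project needs the maximum a cell can carry, so the experiment has to continue until supply is no longer limiting. How could that be recognized? One larger dose might simply yield another intermediate plateau. Discarding the spent suspension and adding fresh beads restores the competent ones each time, and when that produces no further gain, the limit can reasonably be assigned to the cell.

The distance to that limit cannot be inferred from the fit or the geometry. Cells loaded this way have been measured to reach about two to three times the first plateau, an empirical rule with modest support. Variable bead quality may explain it, but that is unproven. The change between the first and second rounds will show whether it applies to your lot.

Report: "One incubation produced an apparent plateau of approximately 4,000 beads per cell; this does not establish capacity, which may be substantially greater." Obtain the maximum by repeating 30-minute incubations with fresh beads until iron per cell levels off. Nonspecific binding can build up, so give the CD3-negative controls every round too.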